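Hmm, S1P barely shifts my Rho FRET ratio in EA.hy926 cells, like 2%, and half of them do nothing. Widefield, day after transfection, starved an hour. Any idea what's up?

My best bet is that S1P is just a weak Rho stimulus in your cells. Endothelial cells signal strongly through S1PR1 to Rac, while Rho activation comes largely through S1PR2, so small, mixed responses are plausible.

The quickest test is to add thrombin at 1 U/mL at the end of the same recording, imaging every 5 to 10 seconds. A clear rise within a minute or so points to the stimulus or the cells. If thrombin also gives 2%, suspect the sensor or measurement.

If thrombin works, check these in order:

- The response may be brief and local, so a whole-cell average dilutes it. Look at the cell edges over the first two minutes, and try 1 µM S1P. Blocking S1PR1 with W146 may unmask more Rho activity.
- The S1P may not be reaching the cells, since it dissolves poorly and sticks to plastic. Dry down a methanol stock and redissolve it at about 125 µM in 4 mg/mL fatty acid-free BSA, for 30 minutes at 37°C with vortexing.
- Baseline Rho may still be high, because serum contains S1P and LPA. Wash twice and compare your hour with about four hours in 0.1% fatty acid-free BSA, provided the cells stay healthy.

If thrombin is weak too, check these:

- Background may be compressing the ratio. Subtract it from each channel before dividing, and use phenol red-free medium. A real response should show donor falling as acceptor rises.
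- Expression may be too high, which can swamp regulation by RhoGDI. Plot response against brightness, use less DNA, and try imaging at 48 hours.

Include a BSA vehicle addition, since bleaching or a focus shift can produce 2% by itself. If the response stays small but exceeds vehicle, it's probably real. You can cross-check with a RhoA G-LISA at 1, 2 and 5 minutes, or try the dTomato-2xrGBD localization sensor, preferably on a confocal.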